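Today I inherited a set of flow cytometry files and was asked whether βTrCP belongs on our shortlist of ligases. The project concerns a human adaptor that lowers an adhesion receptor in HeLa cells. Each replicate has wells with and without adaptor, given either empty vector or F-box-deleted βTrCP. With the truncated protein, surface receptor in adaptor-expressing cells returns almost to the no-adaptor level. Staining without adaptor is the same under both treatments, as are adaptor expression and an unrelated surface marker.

My first question is whether this reagent could be hiding a dependence. That worry arises when F-box-deleted βTrCP leaves the target low. It can do so at every tested dose while rescuing a control substrate, even though the target needs the ligase. In that event I would need a knockout of both paralogs, with separate add-backs, before dropping the candidate.

Here the receptor itself comes back, and it does so at the surface, which is the readout we care about. I have no failed rescue to explain, so the ordinary analysis will do.

For each replicate and treatment, I will divide staining without adaptor by staining with adaptor, then plot those ratios with their spread. A drop toward one with the construct means that the adaptor has lost activity. The steady baseline, adaptor level and unrelated marker argue against a general disturbance of the cells.

I will put βTrCP on the shortlist and write that the data support its involvement. They do not identify the paralog or show direct ubiquitination, but today's decision needs neither.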